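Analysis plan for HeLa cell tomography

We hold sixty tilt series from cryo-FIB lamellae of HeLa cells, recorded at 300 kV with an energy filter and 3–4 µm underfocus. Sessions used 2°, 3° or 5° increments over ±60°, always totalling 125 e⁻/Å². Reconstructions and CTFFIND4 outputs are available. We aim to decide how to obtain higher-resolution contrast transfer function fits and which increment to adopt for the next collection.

The primary predictor will be local lamella thickness. Across our exposure range, more dose per image is expected to raise confidence scores without appreciably extending the fits, plausibly because defocus varies through the specimen and erases the outer rings. Ranking sessions by score would therefore favour coarse increments for the wrong reason.

For every series, we will measure thickness in the reconstruction and select the view perpendicular to the lamella. We will plot that view's fitted resolution against thickness and tabulate its score separately. Doses will be compared only within matched thickness bins, and conclusions will not be extended to high tilts.

The thickness at which the trend meets our required resolution will become the milling target, replacing a provisional ceiling of 180 nm. Because this association does not prove causation, we will verify both thickness and fit extent on the first new lamellae.

The increment will be chosen for alignment and averaging. We will default to 3°, balancing easier patch tracking at fine steps against signal for per-particle refinement. This gives 120/3 + 1 = 41 images at about 3 e⁻/Å² each.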